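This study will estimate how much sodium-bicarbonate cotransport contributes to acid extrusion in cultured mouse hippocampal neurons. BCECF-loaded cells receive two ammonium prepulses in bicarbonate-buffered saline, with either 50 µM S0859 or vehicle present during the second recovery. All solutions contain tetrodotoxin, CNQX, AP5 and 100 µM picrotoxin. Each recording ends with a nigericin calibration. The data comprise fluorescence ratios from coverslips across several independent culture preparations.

S0859 can inhibit postsynaptic GABA-A responses at this concentration, which confounds experiments whose readout depends on those receptors. Here picrotoxin blocks them throughout both recoveries in both groups, and the outcome is pH recovery itself. Further receptor inhibition therefore cannot reasonably explain a treatment difference, and the standard comparison with vehicle will be used.

1. We will subtract background at each excitation wavelength and convert the ratios to intracellular pH using each coverslip's calibration. Cells that detach, lose their dye or fail to calibrate will be excluded before treatment labels are revealed.

2. We will record resting pH and the minimum reached after each ammonium withdrawal. These values will show whether the acid loads were comparable.

3. We will fit the recovery slope, dpH/dt, over a narrow pH interval shared by both pulses and both groups. This matching matters most, because acid extrusion depends strongly on intracellular pH, and unequal loads could otherwise look like a drug effect.

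4. We will average slopes across cells and calculate R = second slope/first slope for each coverslip. The vehicle value will account for changes caused by elapsed time and repeated loading.

5. We will average R by treatment within each culture preparation and calculate fractional inhibition as 1 − R_drug/R_vehicle. The preparation will be the unit of replication, since cells grown together are not independent.

6. We will plot every preparation and report mean inhibition with its 95% confidence interval, together with the pH at which it was measured.

Slower recovery than in vehicle will be reported as the S0859-sensitive component of acid extrusion and read as support for a cotransporter contribution. We will not assign that component to a particular isoform, because the drug does not distinguish among them.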